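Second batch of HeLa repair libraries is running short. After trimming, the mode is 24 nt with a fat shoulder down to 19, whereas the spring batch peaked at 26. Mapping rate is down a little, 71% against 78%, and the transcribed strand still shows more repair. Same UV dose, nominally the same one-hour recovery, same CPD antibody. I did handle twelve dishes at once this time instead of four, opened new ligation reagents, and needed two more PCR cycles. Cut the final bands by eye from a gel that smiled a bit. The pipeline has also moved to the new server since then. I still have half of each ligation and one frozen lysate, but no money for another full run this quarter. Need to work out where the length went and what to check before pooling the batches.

I'd suspect the gel cut first, since cutting low on a smiling gel easily shifts inserts a few bases. Next is slower handling of twelve dishes, allowing more nibbling of excised products, then changed trimming settings. Poorer ligation could contribute, since fragments lacking a 3′ adapter can misprime on adapter-like bases that then get trimmed. Shorter reads could explain the mapping drop.

Start with the free checks and run the spring FASTQs through the new pipeline. If they shorten, restore the old settings. For mispriming, look for your adapter's first three bases in the genome just past short reads' 3′ ends. If enriched, drop matching reads of all lengths from both batches before incision analysis.

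If still unexplained, reamplify a little of each ligation and run it beside a spring library before size selection. Normal sizes implicate the cut, so recut with flanking ladders and seek a spike-in on someone's run. If they're already short, suspect degradation, especially if length tracks harvest order. The lysate probably shares that problem, so stagger dishes in fours next time.

For gene-level maps, pool if length-matched profiles agree, retaining batch in statistical models. Keep incision analyses separate.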